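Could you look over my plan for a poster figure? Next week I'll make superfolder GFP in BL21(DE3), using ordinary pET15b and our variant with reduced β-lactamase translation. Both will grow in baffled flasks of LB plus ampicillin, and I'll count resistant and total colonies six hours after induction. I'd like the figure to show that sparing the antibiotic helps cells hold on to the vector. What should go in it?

Weakening this marker gives about the same retention benefit even in antibiotic-free LB, so ampicillin flasks alone would invite the wrong caption.

Add an induced, drug-free flask for each vector. Plot resistant colonies as a fraction of total colonies for all four conditions, selecting at 100 µg/mL for ordinary pET15b and 20 µg/mL for your variant, once you know its carriers plate fully. Compare the variant's lead between broths. A smaller lead without ampicillin would implicate selection. If the leads match, as expected, caption it "Improved retention does not require selection during expression."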